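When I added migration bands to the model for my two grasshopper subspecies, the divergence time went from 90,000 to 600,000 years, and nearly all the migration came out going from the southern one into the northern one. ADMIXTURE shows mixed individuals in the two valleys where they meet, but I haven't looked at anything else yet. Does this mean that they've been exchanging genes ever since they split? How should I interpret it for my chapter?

Not necessarily. G-PhoCS assumes constant migration throughout a band, so continuous exchange and secondary contact can give similar results. The older date is expected, because ignoring gene flow makes splits look younger, and your mixed individuals only establish recent contact.

Before writing, I would:

1. Confirm that at least three independent chains agree on the date and direction. Calculate migrants per generation (migration rate × recipient theta / 4). Above about one in either direction, populations may be too mixed to reveal the source, so check that simulations recover known directions.
2. Rerun without individuals from the two valleys. If migration collapses, exchange is probably recent and local.
3. Compare isolation, continuous migration and secondary contact in dadi or fastsimcoal2.

For now, write that the data support divergence with subsequent gene flow whose timing is unresolved, adding "mainly south to north" only if step 1 supports it. Report both dates with credible intervals and your mutation rate and generation time, treating 90,000 years as a likely underestimate.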